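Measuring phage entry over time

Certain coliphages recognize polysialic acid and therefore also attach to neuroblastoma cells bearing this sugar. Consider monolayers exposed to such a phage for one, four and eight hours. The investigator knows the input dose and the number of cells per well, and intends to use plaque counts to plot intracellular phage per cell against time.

Most workers would first try an acidic glycine wash to remove external particles. However, even pH 2.2 can leave this phage attached while altering cell shape, and gentler acid is unlikely to remove more. Proteases give only partial inactivation. Every external survivor can then be mistaken for an internal particle.

Receptor competition avoids having to destroy the capsid. Rinsed monolayers receive three successive five-minute incubations at 37 °C in fresh medium with 1 mg/mL polysialic acid. The free sugar fills the binding sites, and five PBS washes remove the displaced phage. The cells are harvested, washed and lysed, while a matched sample at each time point undergoes everything but lysis. Both are titered:

Internalized PFU = lysed PFU − unlysed PFU.

The second term must be small relative to the first. Divide the difference by cell number, remembering that late samples miss phage inactivated within cells.

Support comes from one phage and one cell line, and the case against acid is qualitative. Confirm with fluorescent phage that surface staining disappears while vesicles remain.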